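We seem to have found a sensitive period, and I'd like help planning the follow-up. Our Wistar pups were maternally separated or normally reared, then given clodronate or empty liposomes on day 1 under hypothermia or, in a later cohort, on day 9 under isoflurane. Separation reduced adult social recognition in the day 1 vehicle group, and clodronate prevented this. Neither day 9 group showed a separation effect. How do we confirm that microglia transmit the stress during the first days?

Vehicle animals are treated animals: their microglia engulf empty liposomes and, in newborns, can change in response. Both your vehicle cohorts were separated, yet only one was impaired. The early injection may therefore have helped produce the deficit that clodronate prevented. This remains conjecture, particularly as age, cohort and anesthetic all changed together.

1. Give priority to running uninjected, saline, empty-liposome and clodronate groups under each rearing condition. Run both ages concurrently, with one anesthetic if feasible.
2. Find the separated-minus-normal difference for every treatment, age and sex. Contrast those differences, with confidence intervals. Saline against uninjected isolates the procedure, while empty liposomes against saline isolates the particles.
3. A day after each injection, compare saline and empty-liposome brains. Include the unbranched share of microglia, which average branching can conceal.
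4. Track repopulation, and check clodronate's behavioral effect in normally reared rats.

Your interpretation needs a separation deficit that recurs in uninjected, saline and both vehicle cohorts, and that early clodronate reduces more than late clodronate does.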